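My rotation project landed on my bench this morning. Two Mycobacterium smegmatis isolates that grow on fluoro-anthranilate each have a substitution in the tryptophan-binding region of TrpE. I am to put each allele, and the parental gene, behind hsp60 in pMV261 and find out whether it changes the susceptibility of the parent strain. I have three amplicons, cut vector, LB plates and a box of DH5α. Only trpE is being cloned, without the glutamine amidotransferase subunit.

These substitutions probably remove feedback inhibition, and hsp60 will express them in E. coli. I am tempted to think LB and the missing subunit make that harmless, but neither is dependable protection. I could get the parental clone and no correct mutants at all.

So I will have electrocompetent M. smegmatis ready and give it most of each mutant ligation directly. I will dephosphorylate the vector, ligate, desalt into water, and pulse at 2.5 kV, 25 µF and 1,000 Ω in 0.2 cm cuvettes. Colonies will be scarce, so everything gets plated on 25 µg/mL kanamycin.

After three to five days, PCR across a cloning junction will find correctly oriented inserts. Digests and sequencing of the promoter and full gene will use amplicons, keeping E. coli out of verification too. Then I can compare fluoro-anthranilate susceptibility without tryptophan, expecting the parental construct to match empty vector.

Toxicity is an inference from sparse evidence. Putting leftover ligation into DH5α will show whether my own alleles behave this way.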